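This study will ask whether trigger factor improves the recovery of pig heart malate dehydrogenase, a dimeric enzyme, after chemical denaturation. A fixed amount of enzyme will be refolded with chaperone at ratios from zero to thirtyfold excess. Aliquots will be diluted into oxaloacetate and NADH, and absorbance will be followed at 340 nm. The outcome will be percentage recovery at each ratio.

We will inspect extended progress curves for acceleration before extracting any rate. With rabbit GAPDH, trigger factor holds largely folded monomers and delays their assembly, so initial rates miss later activity, especially at high chaperone. Whether malate dehydrogenase behaves similarly is an open question.

The highest ratio will be recorded first, for a provisional, unvalidated 30–60 minutes, and longer if it is still accelerating. Enzyme loading will be kept low to limit NADH depletion and product accumulation.

If a lag appears, a low-chaperone reaction that shows it will be divided between two assays, one supplemented to the greatest chaperone carryover. Native enzyme will be treated identically to reveal direct effects on activity. A reduced final rate will require matched carryover throughout. A longer lag with the same final rate will justify reporting recoverable activity. No change will direct attention to the refolding stage.

Recovery will equal 100 × sample rate / rate of an equal amount of native enzyme. We will use initial rates for curves that are straight from the outset, and the steepest sustained linear portion for those that accelerate.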